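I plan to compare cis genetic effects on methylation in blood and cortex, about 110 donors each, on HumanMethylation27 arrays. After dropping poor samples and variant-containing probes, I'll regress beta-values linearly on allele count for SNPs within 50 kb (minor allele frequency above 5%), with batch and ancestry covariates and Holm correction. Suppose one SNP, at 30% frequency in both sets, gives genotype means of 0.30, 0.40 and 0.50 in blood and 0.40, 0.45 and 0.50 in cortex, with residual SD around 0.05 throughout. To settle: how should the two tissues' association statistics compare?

Both sets of means are exactly additive, with a slope of 0.10 per allele in blood and 0.05 in cortex. The different baselines go into the intercept and do not affect the test.

At 30% frequency under Hardy-Weinberg proportions, the variance of allele count is 2 × 0.3 × 0.7 = 0.42, with about 54, 46 and 10 donors in the three genotype groups. The standard error of the slope is therefore about 0.05/√(110 × 0.42) = 0.0074 in both tissues, assuming the covariates are largely unrelated to this genotype.

Could the bounded beta scale distort the comparison? That would matter if one tissue sat near 0 or 1, where differences and variances are compressed. Here all means lie between 0.30 and 0.50, at least six residual SDs from a boundary, and the scatter is equal throughout. The logit is nearly linear over this range, so M-values would tell essentially the same story.

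Dividing slope by standard error gives t of roughly 13.6 in blood and 6.8 in cortex. The genetic variances are 0.0042 and 0.00105 against a residual variance of 0.0025, so the SNP explains about 63% and 30% of the covariate-adjusted variance. With just over 100 degrees of freedom, the P values are roughly 10⁻²⁴ and 10⁻⁹.

For a few hundred thousand SNP-probe tests, the Holm threshold will be near 10⁻⁷, or t of about 5.7. Blood clears that easily. Cortex should usually clear it, although sampling noise of about one t unit could occasionally leave it short.

Expect a significant association in the same direction in both tissues, with the blood t statistic about twice that of cortex and its F statistic about four times as large.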